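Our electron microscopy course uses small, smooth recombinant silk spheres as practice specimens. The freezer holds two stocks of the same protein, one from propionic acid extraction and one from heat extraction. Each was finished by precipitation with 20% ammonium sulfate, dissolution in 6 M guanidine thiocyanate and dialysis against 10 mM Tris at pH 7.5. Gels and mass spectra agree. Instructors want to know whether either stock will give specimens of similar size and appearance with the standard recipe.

Use either stock. Extraction history becomes a concern when acid-purified silk skips guanidine, since it can then form larger, porous, more negative spheres despite a matching gel. Both freezer stocks have been precipitated and redissolved in guanidine thiocyanate, which removes the size and texture differences relevant to this course.

1. Bring the stock to the course's usual protein concentration. Keeping it constant matters because more dilute silk gives smaller spheres.
2. Add one volume to ten volumes of 2 M potassium phosphate at pH 8. The phosphate salts the protein out, and consistent mixing helps keep batches alike.
3. Pellet the spheres and wash them with water. Leftover phosphate would dry into crystals that obscure the specimen.
4. Dry, mount and image them as normal. No additional purification or separate recipe is needed, because the stocks have already had the same finishing treatment.

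This entry concerns size and appearance. Anyone borrowing the spheres for drug work should measure charge and loading, since those have not been shown to converge.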